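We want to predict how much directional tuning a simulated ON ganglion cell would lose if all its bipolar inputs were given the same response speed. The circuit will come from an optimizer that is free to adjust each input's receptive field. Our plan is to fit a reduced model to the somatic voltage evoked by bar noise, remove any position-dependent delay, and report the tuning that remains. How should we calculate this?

Let input i have spatial profile gᵢ(x), time course hᵢ(t) and weight wᵢ. Assuming linear summation for this derivation, the somatic map is

M(x,t) = Σ wᵢgᵢ(x)hᵢ(t).

If all inputs share h(t), then

M(x,t) = h(t)Σ wᵢgᵢ(x).

This has no tilt, whatever the individual widths. Summation is only a possible explanation for what happens in full simulations, where somatic voltage might simply be an insensitive readout. Those simulations do show size and surround differences generating selectivity without a distinctive map feature. Your reduced model could therefore omit the very tuning that would survive.

Instead, record each input during bar noise, estimating kinetics at its center and spatial shape at its peak. Fit the inputs, retaining surrounds and release nonlinearities, and try their sum against held-out motion responses. Calculate

DSI = ΣR(θ)cos(θ)/ΣR(θ),

where R is peak response and θ is the angle from the preferred direction.

If the predictions match, give every input the same kinetics and recompute DSI. Report that drop as the estimated loss, using the model built from individual inputs.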